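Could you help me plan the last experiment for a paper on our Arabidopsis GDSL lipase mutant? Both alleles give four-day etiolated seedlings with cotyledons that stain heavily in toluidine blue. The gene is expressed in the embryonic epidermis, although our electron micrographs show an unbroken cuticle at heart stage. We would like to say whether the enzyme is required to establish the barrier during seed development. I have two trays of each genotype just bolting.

Dye uptake by a seedling reflects both the cuticle it built in the seed and whatever happened after germination. Your blue cotyledons could therefore come from properly sealed embryos. The micrographs cannot decide it, because an unbroken layer may still leak.

I would test dissected embryos directly, at a much later stage than you sectioned. Even wild type admits dye at heart stage and only begins shutting it out about halfway through torpedo.

Start dating flowers as they open. Use a wild-type staining series to choose an age when embryos are completely expanded, still undried and mostly dye-resistant. Collect both alleles and wild type together, checking that neither allele lags. Transfer unwounded embryos to baskets, submerge for one minute in 0.05% toluidine blue and 0.4% Tween 20, and wash in tap water five times. Image many, with unstained controls, and score the share and spread of staining.

Claim an embryonic requirement if both alleles exceed wild type. Otherwise, report the seedling defect. Too few genotypes have been examined to predict which outcome is likelier.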